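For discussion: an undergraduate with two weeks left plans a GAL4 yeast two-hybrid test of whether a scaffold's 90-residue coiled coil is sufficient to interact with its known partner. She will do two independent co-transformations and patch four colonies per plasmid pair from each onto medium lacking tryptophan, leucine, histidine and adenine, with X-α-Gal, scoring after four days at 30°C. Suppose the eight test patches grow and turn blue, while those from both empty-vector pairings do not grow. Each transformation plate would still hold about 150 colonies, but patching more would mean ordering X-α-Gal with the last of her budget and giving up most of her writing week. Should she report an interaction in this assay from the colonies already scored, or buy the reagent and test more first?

Growth and blue colour tell us that the GAL4 reporters are on, so I would ask what could turn them on without the two proteins associating. A coiled coil fused to the DNA-binding domain can activate transcription by itself, and a prey can occasionally do so without its bait. Either should produce growth in the corresponding empty-vector pairing, and neither did. Since those patches came from selected co-transformants, missing plasmids are an unlikely reason for their failure.

Leaky HIS3 expression or a heavy inoculum can imitate growth, but the medium also demands the more stringent ADE2 reporter, and the controls were patched on it too. Blue colour adds MEL1 activity. A host mutation or rearranged plasmid could activate all three in an odd colony, but it is not a credible explanation for eight out of eight across two independent transformations, with none among the controls.

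Coiled coils can be sticky, and a yeast protein could bridge the pair. Those possibilities limit claims about specificity or direct binding, but she is claiming an interaction in this assay, with an already known partner. More colonies would carry the same constructs in the same host and give the same signal under either explanation, so they could not help.

Does it matter that about 150 colonies remain on each plate? They are further copies of the same test, and she is not searching a library or estimating the frequency of a rare event. Mixed patches or disagreement between transformations would have justified more sampling, but she has neither.

I am confident she should keep the money and use the week to write. She should report that the 90-residue coiled coil is sufficient to interact with the partner in the GAL4 two-hybrid assay, with all eight colonies from two independent co-transformations positive and both empty-vector pairings negative.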